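To check the flagella of Campylobacter bacteria, microbiologists watch a suspension clump and settle. A partly defective mutant can settle normally in saline, yet lag in broth with a trace of detergent, possibly because sticking becomes harder.

Platelet shape can be similarly forgiving. Halve the cells' pulling force and they still spread normally, probably because little motor activity is needed. Both tests can award full marks to a weakened system.

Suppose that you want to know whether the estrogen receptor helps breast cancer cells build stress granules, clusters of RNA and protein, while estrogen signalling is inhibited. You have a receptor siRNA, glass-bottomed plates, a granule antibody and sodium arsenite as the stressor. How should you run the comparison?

Granule formation, like settling or spreading, can probably reach completion without every helper. With heavy arsenite standing in for the easy saline test, depleted cells could look normal and the receptor irrelevant.

Prostate cells offer a starting recipe. There, 24 hours of 10 µM enzalutamide, an androgen receptor blocker, lets 20 µM arsenite induce granules, though neither does alone. Androgen receptor knockdown delays assembly at 30–60 minutes, but the gap fades by 75 minutes and vanishes above about 100 µM.

Estrogen receptor knockdown causes a similar delay, but find your own window. Try 0, 10, 20, 50 and 100 µM arsenite on control cells, with and without your inhibitor. Take the lowest dose that gives granules only in combination, then compare knockdown and control at 30, 60 and 75 minutes.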